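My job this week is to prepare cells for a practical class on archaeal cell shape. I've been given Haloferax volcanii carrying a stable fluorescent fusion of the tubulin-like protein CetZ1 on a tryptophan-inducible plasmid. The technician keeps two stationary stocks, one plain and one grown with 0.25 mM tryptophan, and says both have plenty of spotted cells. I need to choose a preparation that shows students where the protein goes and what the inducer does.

Most people would first count spotted cells in each stock and use the induced one to show localization. I could go wrong on both counts. The promoter leaks in stationary phase, and a little polymerizing protein is probably enough for a spot. With tagged FtsZ1, the counts can match even though uninduced cells have several small spots about ten times dimmer than the single induced focus. The dim spots clear in about 12 hours of regrowth, while the bright ones often stay and are probably aggregates. That picture rests on one fusion, without biochemical confirmation, so I'll rehearse with CetZ1 before the class.

First, I'll confirm that the plasmid or chromosome carries trpA, because feeding an auxotroph would itself induce expression. Then I'll grow a preculture without tryptophan.

Next, I'll dilute it into fresh medium and allow 12 to 18 hours for a low baseline. Parallel tubes will get 0.05, 0.1 or 0.25 mM tryptophan at dilution. I'll also regrow the old induced stock with its usual dose, and include plasmid-free cells.

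At the microscope, I'll fix one set of settings that spans at least a tenfold range without saturation. Uninduced cells may look empty on the shared display, so the handout needs an extra panel labelled as rescaled. I'll start its maximum at a tenth of the induced maximum above background and adjust from there.

The scoring matters most. Beside the share of spotted cells, I'll record how many spots each has, how big they are and how bright. Filaments and any rings get their own tally. Cell intensity will be mean pixel value minus background, plotted logarithmically against the plasmid-free control.

Finally, I'll compare images from 0, 6, 12 and 18 hours. CetZ1 may form real spots during growth, so I won't demand that every spot vanish. If lone, very bright bodies survive regrowth, though, I'll lower or shorten induction before showing those cells to anyone.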